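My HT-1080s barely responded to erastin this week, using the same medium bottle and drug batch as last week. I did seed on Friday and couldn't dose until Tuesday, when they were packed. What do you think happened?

They were almost certainly too dense. Crowded cells are much more resistant to ferroptosis, partly through cell contact signaling, and four days is plenty for HT-1080s to overgrow. With the same medium and drug working last week, I'd simply repeat it at lower density.

1. Start from a healthy, subconfluent flask. If your stock flask also got packed, give it a passage to recover.
2. Seed about 3,000 to 5,000 cells per well in a 96-well plate, or whatever worked last week, and dose the next day at roughly 40 to 50% confluence.
3. Add erastin in fresh medium, covering about 0.3 to 20 µM. Include a DMSO control and 10 µM erastin with 1 µM ferrostatin-1, then read at 24 hours.
4. To confirm the explanation, seed a few extra rows at four to eight times the density. Sparse wells dying while packed wells survive would settle it.

If the sparse cells also survive, try a fresh erastin aliquot, since it can precipitate after freezing and thawing even within a good batch. Warm it and check that it is fully dissolved before diluting.

When a weekend gets in the way, split the flask thinly on Friday and seed the assay plate on Monday for Tuesday dosing.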